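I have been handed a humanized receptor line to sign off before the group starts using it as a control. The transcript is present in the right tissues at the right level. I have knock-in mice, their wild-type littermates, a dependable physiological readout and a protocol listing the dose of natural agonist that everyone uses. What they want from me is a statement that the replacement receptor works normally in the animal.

What would matching responses tell me? That protocol dose was presumably picked to work strongly every time. If the human receptor needed ten times more ligand, it might still reach the plateau. I would have excluded a dead receptor and little else.

So I need to work where the wild-type response is still climbing. I will confirm that mice actually make this ligand, then titrate it in littermates in fourfold steps. The smallest dependable dose becomes my real test. Five times that amount becomes my positive control, and I will include vehicle. I must keep the ligand the same, or I will confuse dose with ligand preference. Cell curves at matched receptor expression would help me anticipate any shift.

I will normalize to each mouse's baseline and test whether genotype interacts with dose. If knock-ins lag at the low dose and catch up at the high one, I will report reduced sensitivity. If neither works, I will try a potent synthetic agonist and examine trafficking. If everything is maximal, I need lower doses before I sign.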